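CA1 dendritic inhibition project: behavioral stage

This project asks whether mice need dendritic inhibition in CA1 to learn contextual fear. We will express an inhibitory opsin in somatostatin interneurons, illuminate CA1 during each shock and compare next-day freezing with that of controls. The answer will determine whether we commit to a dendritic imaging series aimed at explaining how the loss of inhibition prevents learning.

CA1 somatostatin silencing during shocks is reported to reduce laser-off recall. However, it leaves a fear association that appears when the cells are silenced again, so reduced recall cannot by itself show that learning failed. Labs have had mixed results, which is why we check on our rig.

1. Prepare opsin mice shocked with light, opsin mice shocked without light and fluorophore-only mice. These separate shock-paired silencing from acute silencing and from illumination itself.

2. Before training, record 3 minutes off and 3 minutes on to detect unlearned freezing.

3. About 24 hours after training, begin testing each mouse in both the training context and a novel one, counterbalancing order. Both are essential. In the training context, natural recall can mask a rise and silencing can disrupt recall, but a novel context alone would miss a response that also needs the original surroundings.

4. Run 5 minutes off, 3 minutes on and 2 minutes off. Reuse the training fibers, wavelength and power (10 mW at the tip) to reproduce what accompanied the shocks.

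5. Take laser-off recall from the first 3 minutes in the training context. Take baseline from the final 2 minutes before light, because earlier freezing can obscure a small increase.

6. Look for a rise that subsides when the light ends. In the novel context, expect roughly 15% freezing, or half that on some rigs, against under 5% in fluorophore controls. The effect is not established below 2 mA or after more than two days, so retain both contexts under those conditions.

7. If either context shows a reversible rise exclusive to opsin mice trained with light, record a stored fear association. Do not call it contextual, since the silencing might act like a tone.

8. If neither does, verify effective silencing and learning in controls. Then record low recall as consistent with impaired formation or consolidation, and start the imaging series.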